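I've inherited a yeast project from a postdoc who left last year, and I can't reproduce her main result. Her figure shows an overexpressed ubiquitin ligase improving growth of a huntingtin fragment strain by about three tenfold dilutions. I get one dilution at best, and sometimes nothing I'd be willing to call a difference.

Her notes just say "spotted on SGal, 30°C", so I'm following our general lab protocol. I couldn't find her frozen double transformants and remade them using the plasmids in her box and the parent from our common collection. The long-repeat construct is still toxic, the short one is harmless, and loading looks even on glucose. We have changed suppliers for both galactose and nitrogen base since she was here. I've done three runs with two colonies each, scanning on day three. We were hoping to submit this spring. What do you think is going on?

I suspect your strain differs from hers, most likely in its [RNQ+] prion, which huntingtin toxicity depends on. Yours is still toxic, but may carry a harsher variant, or her ligase transformant may have lost the prion during long propagation or shortened its repeat, giving strong resistance. Next I would suspect the plasmid, then the preculture and induction conditions.

Sequence both plasmids in full now, and look for her own parent stock or any old lysates. Then test six to eight fresh transformants against vector, in the common parent and an independent [RNQ+] isolate. Include a control cured by three passages on 3 to 5 mM guanidine hydrochloride. If only occasional transformants match her figure, check their Rnq1 by sedimentation and huntingtin by western. Altered huntingtin would point to an artefact, as would soluble Rnq1 unless the ligase reproducibly causes more prion loss than vector. Blot for the ligase too.

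In the same run, pregrow to log phase in raffinose, spot fivefold dilutions on 0.2% and 2% filter-sterilised galactose with 2% raffinose, and scan on days two to five. If both genes are GAL driven, also spot ligase and vector cultures at equal density after a night in selective 2% galactose. She may have preinduced, which can give a slow suppressor time to act, so run the same Rnq1 and huntingtin checks if this helps. Borrow the old brands if possible, since contaminating glucose can soften induction. Rescue across all transformants with one medium or preculture would implicate conditions.

Email her for the original scans, strain and preculture details. If the large effect doesn't return, replace her figure with what you can reproduce, backed by growth curves, before submitting.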